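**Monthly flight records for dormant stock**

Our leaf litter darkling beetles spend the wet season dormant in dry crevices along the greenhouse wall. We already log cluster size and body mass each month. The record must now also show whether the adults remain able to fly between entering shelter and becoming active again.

Test them on a wet tile standing in water, because dormant beetles that can fly may ignore tossing entirely.

1. Half cover an earthen tile with water, clear of its tray's walls, to prevent walking away.
2. Place about 20 randomly chosen adults on the wet top, which gives them reason to leave.
3. Count takeoffs out of the total within a fixed time, noting water entries separately. Staying does not prove inability.
4. Repeat monthly until after arousal to follow any change.

Evidence comes from one species, so pilot this on dormant stock.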